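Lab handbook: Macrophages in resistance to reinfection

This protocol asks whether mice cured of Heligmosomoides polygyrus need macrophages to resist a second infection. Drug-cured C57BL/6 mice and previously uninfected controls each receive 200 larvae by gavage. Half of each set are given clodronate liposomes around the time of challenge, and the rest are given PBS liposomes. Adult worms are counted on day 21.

Design the experiment so that it still gives an answer if the depleted, first-infection group dies. Larvae break out of the gut wall on days 7–9, when macrophage-impaired mice can bleed fatally, leaving a four-group analysis incomplete.

1. Pilot clodronate in a few first-infection, cured and unchallenged mice. Losses can exceed half even in immune animals, but the evidence is limited and comes from vaccination. The unchallenged mice reveal toxicity from clodronate itself.
2. Agree humane endpoints, and check weight, pallor, posture and faecal blood closely on days 6–10. Examine casualties to confirm intestinal bleeding.
3. If the pilot shows deaths, sample matched groups on days 5–6, before losses begin. This measures larval establishment and lets you verify intestinal depletion, but it cannot measure expulsion.
4. Compare cured depleted with cured undepleted mice on day 21, giving the difference and its confidence interval. Undepleted first-infection mice show that the larvae were infective.
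5. Report survival beside the counts, because a few survivors may be unrepresentative. Label a lost group unavailable, since zero would imply clearance.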